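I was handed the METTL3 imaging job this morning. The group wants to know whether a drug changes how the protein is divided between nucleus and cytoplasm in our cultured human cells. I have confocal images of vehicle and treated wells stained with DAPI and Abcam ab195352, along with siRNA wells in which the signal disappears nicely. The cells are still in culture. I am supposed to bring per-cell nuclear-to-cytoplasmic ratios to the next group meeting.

These images arise from antibody binding to whatever epitope it can reach in a fixed cell, so I need to ask what it reaches. Ab195352 stains nuclear METTL3 well but largely misses the cytoplasmic pool, even though it sees both on denaturing blots. Masking by partners or conformation is a possible but unproven explanation. My siRNA wells only tell me that the visible signal is METTL3.

The ratios would therefore be inflated, and a real shift could look like nothing, or like nuclear loss. I cannot process my way to signal that was never there. I need to stain again.

1. I will switch to Proteintech 15073-1-AP, which detects both pools. I'll pick the dilution that best separates control from siRNA cells in each compartment, so that I don't count haze as protein.
2. I need cells known to have cytoplasmic METTL3. Breast cancer cells given 5 mM aspirin plus 3 mM nicotinamide for 24 hours are my first choice.
3. I will fractionate sister cultures from every condition and blot whole-cell, nuclear and cytoplasmic lysates for METTL3 and purity markers. The Abcam vial is fine for that.
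4. If I can get a construct, I'll express tagged METTL3 in depleted cells and check that tag and METTL3 staining move together with our fixation.
5. Once the positive control shows up, I'll calculate (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background) for each cell, and plot each compartment too.

Blots and images should agree in direction, though the numbers may differ. If clean cytoplasmic fractions gain protein while the staining stays flat, I'll suspect the antibody. The evidence for this antibody difference comes from one laboratory, so these checks matter for our own cells and lot. If I can't get the Proteintech antibody, I will answer the question by fractionation.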